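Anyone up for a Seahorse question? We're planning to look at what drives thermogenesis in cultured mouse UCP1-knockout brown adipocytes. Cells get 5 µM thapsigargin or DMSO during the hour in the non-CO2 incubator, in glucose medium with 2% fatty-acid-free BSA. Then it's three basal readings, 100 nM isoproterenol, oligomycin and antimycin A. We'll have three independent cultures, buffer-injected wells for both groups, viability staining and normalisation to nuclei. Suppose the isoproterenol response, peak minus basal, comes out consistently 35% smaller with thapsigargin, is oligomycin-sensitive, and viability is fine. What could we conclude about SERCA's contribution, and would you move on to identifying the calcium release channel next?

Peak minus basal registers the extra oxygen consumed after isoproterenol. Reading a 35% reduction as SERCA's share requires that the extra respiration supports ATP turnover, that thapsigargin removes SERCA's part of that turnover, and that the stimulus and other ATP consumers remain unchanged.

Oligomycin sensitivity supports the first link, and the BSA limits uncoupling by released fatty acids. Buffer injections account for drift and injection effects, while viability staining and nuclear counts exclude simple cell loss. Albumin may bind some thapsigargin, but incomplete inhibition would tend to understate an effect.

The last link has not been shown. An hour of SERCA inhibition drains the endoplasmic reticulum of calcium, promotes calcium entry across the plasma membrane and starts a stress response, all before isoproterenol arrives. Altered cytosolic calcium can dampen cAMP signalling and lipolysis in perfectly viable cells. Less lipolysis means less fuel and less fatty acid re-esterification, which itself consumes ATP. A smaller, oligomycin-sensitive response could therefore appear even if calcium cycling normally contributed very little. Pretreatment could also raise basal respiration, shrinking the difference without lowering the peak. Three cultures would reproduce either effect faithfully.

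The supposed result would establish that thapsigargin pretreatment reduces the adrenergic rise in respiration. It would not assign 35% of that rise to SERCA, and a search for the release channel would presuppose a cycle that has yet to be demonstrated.

The first thing to establish is whether stimulated respiration falls at all. Every planned basal reading follows the drug, and peak minus basal conceals whether the top came down or the bottom came up. Subtracting thapsigargin-treated buffer wells does not help, because it assumes that any resting effect persists in full on top of the agonist's effect.

The mechanism gives no firm prediction, since SERCA inhibition removes one ATP demand while displaced calcium may create others. What is known comes from a small amount of experimental evidence: in these cells, thapsigargin can increase resting oxygen consumption while the isoproterenol peak stays where it was. Recording each well before and after the drug would expose such a shift.

Hold the channel work and move the pretreatment into the run. For all three cultures, take untreated readings, inject 5 µM thapsigargin or DMSO, read through the hour, and then give 100 nM isoproterenol. Calculate each rise from the untreated level. A deficit that remains would make a SERCA contribution plausible, whereas one that disappears would be explained by the shifted baseline.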